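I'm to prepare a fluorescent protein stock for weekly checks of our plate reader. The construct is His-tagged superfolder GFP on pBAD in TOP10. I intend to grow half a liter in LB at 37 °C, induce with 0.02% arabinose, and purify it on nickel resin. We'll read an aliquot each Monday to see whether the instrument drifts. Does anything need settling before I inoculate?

Most people would simply induce at the usual strength and collect as much protein as possible. Is there a reason for me to do otherwise?

I'd hesitate if this were smURFP. That protein depends on biliverdin, and pushing expression can leave the bulk of it empty, even with heme oxygenase in the same cells. I'd then want to compare loading and yield at a tenth of the arabinose, since the gain can be large but hasn't been checked much.

My construct is superfolder GFP, though. Its own residues become the chromophore once the chain folds and meets oxygen. It has no biliverdin site to leave vacant, so neither that comparison nor a day of soaking in pigment would serve a purpose.

What I need is good aeration, time for maturation, a clean purification and identical aliquots kept away from light. I'll inoculate tonight, induce at 0.02% tomorrow, and freeze the purified stock in single-use tubes after the usual gel and spectrum.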